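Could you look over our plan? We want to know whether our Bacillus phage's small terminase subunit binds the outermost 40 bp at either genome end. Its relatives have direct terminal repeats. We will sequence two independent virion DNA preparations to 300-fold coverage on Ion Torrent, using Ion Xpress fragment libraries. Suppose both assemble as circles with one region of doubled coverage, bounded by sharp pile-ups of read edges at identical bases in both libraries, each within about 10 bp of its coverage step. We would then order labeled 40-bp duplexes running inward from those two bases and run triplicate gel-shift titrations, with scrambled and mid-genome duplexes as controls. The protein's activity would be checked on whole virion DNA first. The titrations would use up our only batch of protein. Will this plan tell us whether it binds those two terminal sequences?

A circular assembly with one region of doubled coverage is just what a linear genome with direct terminal repeats should give, and the relatives support that reading. At 300-fold depth in two preparations, chance pile-ups are not a serious worry. I would trust you to have found the repeat and its approximate boundaries.

Your probes need more than that, because they assume the first base in the reads is the last base on the virion DNA. Between those two lie enzymatic fragmentation in the Ion Xpress workflow, adapter ligation and read trimming. If the enzymes remove a short stretch from a natural end, or an overhang is polished away, reads can pile up sharply at a position inside the true terminus. Both libraries undergo the same chemistry, so they could agree on the same displaced base. The coverage step comes from those same reads and would move with it. Agreement within about 10 bp is also loose for a 40-bp probe.

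Suppose the boundary were 12 bases too far in. Your duplex would lack the outermost 12 bases and include 12 you never meant to test. If the protein needs the missing stretch, you would get three tidy negative titrations. Whole virion DNA would still shift, since it has the real ends, and the scrambled and mid-genome duplexes would behave as expected. You would conclude that an active protein ignores the terminal sequences, with none left to try again. Even a positive shift would describe a somewhat different sequence from the one you asked about.

The pile-ups may well be exact, but these data cannot establish that, and finding out costs only some DNA and a few days. Before ordering the duplexes, run Sanger reads outward on unfragmented virion DNA to see where the template ends, priming from unique sequence if the repeat is short enough, or otherwise looking for the abrupt drop in signal. Allow for the polymerase's extra terminal A. Then design the probes from those ends and run your titrations as described.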